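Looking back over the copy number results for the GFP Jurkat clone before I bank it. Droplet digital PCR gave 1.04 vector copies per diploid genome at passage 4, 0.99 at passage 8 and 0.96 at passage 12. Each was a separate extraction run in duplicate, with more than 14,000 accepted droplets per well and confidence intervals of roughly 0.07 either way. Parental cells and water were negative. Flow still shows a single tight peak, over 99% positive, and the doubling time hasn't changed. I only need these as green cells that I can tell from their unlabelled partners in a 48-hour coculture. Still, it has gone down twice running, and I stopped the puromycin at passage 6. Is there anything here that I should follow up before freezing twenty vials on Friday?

No, there is nothing to follow up, so go ahead and freeze on Friday. All three results are consistent with one copy per genome, and the total change of 0.08 is within what you'd expect from that assay precision. Two successive falls happen easily by chance. Flow is also the more direct test for your purpose: vector loss or silencing would produce a negative population or dim shoulder, and you still have one tight peak six passages after stopping puromycin.

Freeze in log phase at about 5 million cells per vial in 90% serum and 10% DMSO, with your usual mycoplasma test and a trial thaw. You can leave the puromycin out, and give thawed cells about a week to recover before the coculture.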